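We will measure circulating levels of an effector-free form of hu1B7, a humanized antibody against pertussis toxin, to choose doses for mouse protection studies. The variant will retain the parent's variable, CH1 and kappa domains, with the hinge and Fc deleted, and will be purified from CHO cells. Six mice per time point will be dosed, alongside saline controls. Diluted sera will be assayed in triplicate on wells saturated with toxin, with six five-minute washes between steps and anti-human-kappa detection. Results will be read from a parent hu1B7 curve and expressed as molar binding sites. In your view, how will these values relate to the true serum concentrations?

Deleting the hinge and Fc makes this variant a monovalent Fab, while the calibrator is bivalent IgG. On densely coated toxin, the parent can hold on with both arms, whereas the Fab is lost whenever its single site dissociates. Each wash series lasts 30 minutes, enough for substantial loss at the off-rates typical of nanomolar antibodies. Kappa detection and molar binding-site units equalize the counting, but not this retention.

The values will therefore probably underestimate true serum concentrations, by a factor that depends on the Fab's off-rate, and could lead you to choose unnecessarily high doses. Build the standard curve from the purified variant in matching diluted mouse serum, and confirm spike recovery.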